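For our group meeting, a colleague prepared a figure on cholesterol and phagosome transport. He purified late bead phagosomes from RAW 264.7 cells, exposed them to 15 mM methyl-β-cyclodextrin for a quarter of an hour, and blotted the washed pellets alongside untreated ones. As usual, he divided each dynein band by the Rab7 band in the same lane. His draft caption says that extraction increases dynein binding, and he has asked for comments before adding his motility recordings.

Rerun the blot with equal bead numbers, set by optical density at 600 nm against a bead standard curve, and plot dynein and Rab7 separately using linear exposures. Removing cholesterol typically costs these organelles around half their Rab7, so constant dynein appears to rise twofold. Flotillin drops similarly and is no substitute. Withdraw the caption unless dynein per bead rises.

Poor motility would not demonstrate motor loss either, since dynein can spread out of its clusters while remaining attached. Not every laboratory sees this retention pattern, so confirm it at several concentrations.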